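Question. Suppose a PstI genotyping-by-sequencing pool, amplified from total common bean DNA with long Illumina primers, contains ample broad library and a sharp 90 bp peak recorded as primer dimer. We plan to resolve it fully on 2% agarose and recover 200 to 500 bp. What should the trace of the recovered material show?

Model answer. The peak was named by mobility, which different molecules can share. On an ion-exchange column, for instance, a lengthened sugar chain can be mistaken for its precursor when neutral and charged additions cancel. Here the supposed dimer is probably a mitochondrial amplicon, apparently formed by partial primer annealing. That would matter if we were preventing its formation, which calls for Triton X-100 depletion of organelle DNA and annealing at 72°C.

But we are asked only what a gel removes, and that depends on length. A 90 bp fragment lies well outside the slice whatever its origin. Cut the gel as planned, and expect a broad distribution from about 200 to 500 bp, with the short peak essentially gone.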